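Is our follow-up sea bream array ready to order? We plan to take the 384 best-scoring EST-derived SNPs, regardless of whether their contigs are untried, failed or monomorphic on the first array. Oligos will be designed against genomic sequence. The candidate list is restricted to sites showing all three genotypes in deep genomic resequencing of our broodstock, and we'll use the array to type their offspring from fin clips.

Hidden introns are the familiar hazard with EST markers, but designing against genomic sequence deals with them.

I did pause over returning to sources whose earlier predictions proved wrong, since claims resting on the same evidence often share its faults. With transcript evidence alone, failed contigs can be retried about as profitably as untried ones, but monomorphic contigs give roughly a third fewer markers. Erroneous reads or a rare haplotype probably underlie several of their predicted sites.

That penalty depends on the suspect reads being your reason for believing in the new SNP. Yours each show three genotypes in independent data from the very stock you will type. Whatever misled you at a neighbouring position has no bearing on whether these vary. Keep the ranking by score and place the order.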